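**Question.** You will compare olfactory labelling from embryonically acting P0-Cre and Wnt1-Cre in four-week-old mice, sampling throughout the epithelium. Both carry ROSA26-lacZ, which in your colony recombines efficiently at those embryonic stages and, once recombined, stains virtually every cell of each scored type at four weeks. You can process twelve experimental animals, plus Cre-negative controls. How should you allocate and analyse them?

**Model answer.** Patchy labelling is the usual concern, but sampling throughout the tissue addresses it.

Both groups depend on one reporter, and a defect there would make them err together, much as one bad sequence alignment misleads every method of building a bacterial tree. CAG-CAT-EGFP, for instance, can miss receptor neurons with both drivers, though P0-Cre with ROSA26-lacZ labels a subset. Results differ between laboratories, which is why reporters need checking locally.

Such an error requires a reporter that fails to recombine or to show itself. Here both abilities are established, at the relevant stages and in every scored type, so no animals need go to a second reporter.

Allocate six mice per driver. Calculate the labelled fraction of each cell type in each mouse, compare drivers with animals as replicates, and retain zeros as real observations.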